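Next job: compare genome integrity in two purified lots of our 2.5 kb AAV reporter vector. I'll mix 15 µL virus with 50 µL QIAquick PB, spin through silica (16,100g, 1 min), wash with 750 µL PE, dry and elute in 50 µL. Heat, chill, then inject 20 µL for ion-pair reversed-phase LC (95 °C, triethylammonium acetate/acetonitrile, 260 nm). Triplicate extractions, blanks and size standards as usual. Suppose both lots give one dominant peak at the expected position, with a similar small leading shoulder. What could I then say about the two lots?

PB contains concentrated guanidinium and isopropanol, which should disrupt the capsids and bind the released DNA to silica. A 2.5 kb genome is well within the column's working range, as are substantially truncated genomes. Very short fragments will be recovered poorly, but that applies to both lots.

The main thing to consider is strand pairing. AAV packages plus and minus strands in separate particles, and these can anneal after extraction, while the terminal repeats fold into hairpins. If those structures survived during separation, peak shape could reflect conformation as well as length. However, the samples are heated and chilled, and the column runs at 95 °C with acetonitrile present. Those conditions should melt duplexes and most secondary structure. Any residual folding of the GC-rich repeats would be shared by two lots of the same vector, so it is unlikely to affect the comparison.

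With triethylammonium acetate, retention broadly increases with length. A dominant peak at the expected position, absent from the blanks, therefore indicates mostly full-length DNA. A small leading shoulder is consistent with a minor population of shorter molecules, although retention alone does not identify them. I'll integrate both features using the same boundaries and compare the main peak's percentage of total DNA area against the scatter among triplicate extractions. Absorbance at 260 nm makes this approximately a mass fraction, and using proportions removes differences in overall yield.

If the triplicates agree, I can say that the two lots have comparable genome integrity at this method's resolution. The DNA recovered from each is predominantly of the expected full length, with a similar small fraction of probably shorter material.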